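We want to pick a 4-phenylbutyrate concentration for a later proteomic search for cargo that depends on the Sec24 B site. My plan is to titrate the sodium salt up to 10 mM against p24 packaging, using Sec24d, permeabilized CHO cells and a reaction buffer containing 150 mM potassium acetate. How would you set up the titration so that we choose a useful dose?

Your buffer holds fifteen times more acetate than your highest drug dose. Acetate occupies the drug-binding arginines in human Sec24a crystals grown in 500 mM acetate, so it might compete here and distort your dose choice. Chloride works with Sec24d, though its advantage over acetate is untested.

Use 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2 for the final wash and reaction, with coat stocks in 500 mM NaCl. Match each dose with NaCl controls, choose from p24 normalized to syntaxin 5, and keep that buffer for the proteomics.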